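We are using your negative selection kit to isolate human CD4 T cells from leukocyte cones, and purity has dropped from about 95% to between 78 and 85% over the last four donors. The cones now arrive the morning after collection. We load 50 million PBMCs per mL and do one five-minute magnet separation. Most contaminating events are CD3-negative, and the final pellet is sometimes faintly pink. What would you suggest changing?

The overnight delay is the likeliest cause. As blood ages, granulocytes become less dense and settle with the PBMCs, and red cell carryover increases, which fits your pink pellet. Both can overload the depletion.

1. Add a second five-minute magnet separation, pouring the enriched cells into a fresh tube without shaking off the last drop. This usually costs little yield.
2. Keep cones at room temperature in transit. Dilute at least fourfold in PBS with 2% FBS, then run the gradient at room temperature with the brake off.
3. If the PBMC pellet is pink, lyse with ammonium chloride for five minutes and wash before counting. Remove platelets with two ten-minute spins at 120 × g, brake off.
4. Stay at 50 million cells per mL, counting all nucleated cells, in buffer containing 1 mM EDTA.

On the next donor, compare one and two separations and stain for CD45, CD235a, CD66b, CD14, CD41, CD3, CD4 and viability. CD45-negative events are mostly red cells or platelets, so purity among live CD45-positive cells may still be near 95%. If CD66b-positive cells dominate, add a granulocyte depletion cocktail before the gradient or request same-day delivery. Should purity stay below 90%, send us the plots and kit lot number.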